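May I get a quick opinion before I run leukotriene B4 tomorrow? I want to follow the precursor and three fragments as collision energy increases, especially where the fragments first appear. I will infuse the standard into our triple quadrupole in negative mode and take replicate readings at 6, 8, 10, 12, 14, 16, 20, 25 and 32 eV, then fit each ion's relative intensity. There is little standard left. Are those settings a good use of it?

Crowding points at the bottom of the range is the usual approach, and it wastes sample when the lowest settings all produce one spectrum. That often happens with lipid mediators on a Q Exactive HF below a normalized collision energy of about 18. Your triple quadrupole, however, sets collision energy directly through a voltage offset, so that boundary does not carry over.

Run your list as written, since the close low steps suit your interest in fragment onset. Fit each ion across all nine energies, inspect the residuals as usual, and interpret the curves throughout the measured range.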